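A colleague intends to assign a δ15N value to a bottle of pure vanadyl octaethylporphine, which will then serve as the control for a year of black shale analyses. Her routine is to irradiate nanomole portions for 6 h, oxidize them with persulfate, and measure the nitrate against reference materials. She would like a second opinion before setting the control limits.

The main change I recommend is to stop treating irradiation as automatic. For this pure compound, 0.05 M K2S2O8 in 0.5 M NaOH recovers close to all the nitrogen as nitrate without it. Her extra step takes six hours and adds about 0.13 nmol N per mL of solvent, which must then be corrected out of the assigned value.

She should dry the portions under high-purity N2 and add a solution of 1.35 g recrystallized K2S2O8 and 2.0 g NaOH per 100 mL. Autoclaving at 120°C for 55 min is a reasonable first setting. Blanks should accompany every stage.

Good behavior of the control will not show that shale extracts oxidize completely. For those, she should divide an extract at her normal load, irradiate half the aliquots for 6 h in dichloromethane, and dry and digest both groups together, each with its own blanks.

She should assign the bottle's value without UV, and go on irradiating shale extracts until both corrected yield and δ15N agree between the groups to the precision she needs.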